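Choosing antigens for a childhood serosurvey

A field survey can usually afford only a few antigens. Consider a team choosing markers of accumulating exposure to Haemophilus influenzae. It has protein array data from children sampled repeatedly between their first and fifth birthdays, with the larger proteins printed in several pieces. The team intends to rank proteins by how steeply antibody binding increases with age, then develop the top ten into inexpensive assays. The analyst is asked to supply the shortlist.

A ranking of slopes depends on how the pieces were combined into protein scores. Taking the brightest piece seems sensible, as it preserves a localised response. Yet that piece may already have levelled off at the first visit, through biology or assay saturation. Its protein then gets a slope near zero and drops off the shortlist, even though its other pieces track age well. Finding that the same piece is brightest throughout is no reassurance, since this is exactly how the failure looks.

Before ranking, test whether the pieces change in step. Take normalised log signals and, for each child and protein, compute Pearson correlations across visits between all pairs of pieces. Average across pairs and children to reduce noise. Real antigens should generally show better agreement than proteins near background, so mark any bright protein that does not.

Next, graph the pieces against age, giving marked proteins priority, and look for a ceiling in the raw intensities. Parallel curves make the choice of score unimportant. One unsaturated responder among silent pieces justifies the maximum. A high horizontal curve above moving ones calls for the mean.

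In that last case, sum the log signals of all k pieces and divide by k, using the same pieces at each age. Proteins printed whole keep their single value. Retain the brightest piece, which may carry the main real response. Where feasible, test it with unrelated human monoclonal antibodies, whose failure to bind argues against stickiness.

Now fit the slopes, and compare those from means, maxima and individual pieces. Averaging only partly restores the trend: with two pieces, one of them flat, it shows half the other's rise. Before rejecting a protein that still seems static, list its dominant region and remaining pieces separately.

This behaviour has been described in few antigens, and saturation is an unproven explanation. The graphs must establish whether any candidate is affected.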